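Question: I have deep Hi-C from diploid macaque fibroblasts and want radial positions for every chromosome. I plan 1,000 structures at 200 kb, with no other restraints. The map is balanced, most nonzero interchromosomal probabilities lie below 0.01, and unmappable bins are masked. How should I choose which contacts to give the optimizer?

Best answer: Most of your evidence between chromosomes is individually faint. An entry rule suited to strong signals removes such evidence wholesale, leaving a skewed remainder. People tracking beads on rotary motors meet this when they keep only clear circles: they lose real rotors and can underestimate speed.

Your rare contacts collectively place the chromosomes. In human simulations, even a 0.008 cutoff distorts radial profiles, and I suspect that yours would suffer too.

Add contacts in stages from high to low probability, ending near 0.002 for interchromosomal pairs, although that means only two structures each. To check this value for macaque, simulate a map from one population, rebuild it in triplicate at several cutoffs, and use one that returns the original radial profiles.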